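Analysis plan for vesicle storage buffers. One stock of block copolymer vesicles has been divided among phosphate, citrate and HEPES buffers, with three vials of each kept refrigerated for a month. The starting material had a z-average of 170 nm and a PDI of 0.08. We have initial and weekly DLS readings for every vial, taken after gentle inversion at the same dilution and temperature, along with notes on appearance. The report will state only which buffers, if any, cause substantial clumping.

We will use the DLS readings directly. PDI becomes unreliable evidence when it is used to declare vesicles narrowly distributed or to order similar formulations by width. Its bias toward large scatterers then calls for electron microscopy and a radius spread fitted from X-ray scattering. Our sole endpoint is clumping within a common stock, and sensitivity to large scatterers is what that endpoint requires. Those extra measurements are therefore unnecessary.

For each vial, we will plot z-average and PDI against time, using the appropriate buffer viscosity and taking that vial's initial reading as its baseline. A buffer will be flagged when its vials show sustained increases well beyond the initial variation among replicates. We will inspect the correlation curves for a slowly decaying tail and treat an isolated spike as possible dust. Visible flocs or sediment will also count, because settled material can escape the beam.

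Results will be presented as z-average, PDI and appearance over time. Buffers with steady readings and no deposit will be described as showing no detectable aggregation during the month.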